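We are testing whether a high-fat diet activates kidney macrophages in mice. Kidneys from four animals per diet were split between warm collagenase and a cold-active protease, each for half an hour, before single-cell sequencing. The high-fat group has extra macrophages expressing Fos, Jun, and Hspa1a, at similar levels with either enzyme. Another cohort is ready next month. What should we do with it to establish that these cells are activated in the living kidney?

Use that cohort to find out when those transcripts are made. Agreement between your enzymes cannot tell you, because chilled cells can still mount a heat shock response and add a cold response of their own. The diet might simply make macrophages more reactive to either digestion. The evidence for induction in the cold comes from one system, so kidney needs its own test.

The essential comparison is between labeled digests and labeled intact tissue. For each diet and enzyme, digest replicate samples in the dark for about 30 minutes with 10 mM 4-thiouridine. Avoid longer incubations at this concentration. Where feasible, label living mice for the same time and homogenize their kidneys at once, remembering that injection can be stressful and whole kidney has a different cell composition. Add unlabeled digests to establish background and to choose a dose that leaves expression unchanged.

Next, make the label readable. Give cells fixed in 80% methanol 10 mM iodoacetamide overnight at room temperature. For bulk RNA, use 10 mM iodoacetamide, 50% DMSO, and 50 mM sodium phosphate at 50°C for 15 minutes. Stop both reactions with DTT, then prepare libraries.

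Keep T-to-C calls with base quality of at least 20. In bulk data, exclude sites with under ten reads or over 25% mismatches to guard against variants. Calculate each gene's rate as conversions divided by reference T bases sequenced, and flag those at least five standard deviations above the across-gene mean, usually around 1% of genes. Those strongly labeled only in digests point to the procedure. Those also high in intact mice may just turn over rapidly.

Finally, discard molecules carrying two or more conversions, recount, and cluster with your original settings, trying other cutoffs too. Then compare diets again. Regressing out a standard stress list could erase real dietary activation. Even a surviving difference needs caution, since some new molecules escape labeling, and prior stress, degradation, and selective cell loss go unmeasured.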